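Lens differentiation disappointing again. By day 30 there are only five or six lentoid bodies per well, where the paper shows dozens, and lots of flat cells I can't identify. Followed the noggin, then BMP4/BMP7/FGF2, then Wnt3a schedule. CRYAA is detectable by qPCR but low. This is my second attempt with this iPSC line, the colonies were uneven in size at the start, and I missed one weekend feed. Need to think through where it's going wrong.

My best bet is the uneven starting colonies, since size and density affect which cells become lens. Next time I'll seed uniform clumps at three densities and arrange weekend cover. The missed feed probably hurt because FGF2 decays quickly, but it can't explain two poor runs.

Next come weak growth factors or the wrong BMP dose for this line. I'll use fresh aliquots, confirm FGF2 is at 100 ng/mL, and compare 10, 20 and 40 ng/mL of each BMP.

To locate the failure, I'll stain spare wells for PAX6 and CRYAA around day 18. Little PAX6 implicates early induction, while good PAX6 with little CRYAA points to the BMP/FGF2 step.

Meanwhile, I'll take this plate to day 35 and stain the flat cells, which could be lens epithelium. If the repeat fails, I'll try another line or the "fried egg" method.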